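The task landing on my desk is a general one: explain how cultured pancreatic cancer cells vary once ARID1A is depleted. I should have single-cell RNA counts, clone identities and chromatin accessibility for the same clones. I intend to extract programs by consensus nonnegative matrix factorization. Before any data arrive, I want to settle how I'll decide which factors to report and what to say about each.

I can't just keep whatever has a pathway label. These cells produce a recurrent factor with no dominant pathway and weak coexpression that nevertheless captures nonrandom differences. Its high-usage cells are less alike than those of coherent programs, so I can't assume it marks a state either.

First I'll normalize usages to sum to one in every cell. For each factor I'll take the top 20 genes and the top 5% of cells with positive usage, draw up to 100 cells 200 times, and record median cell-cell and gene-gene Pearson correlations. I'll recalculate coexpression in the 0–25, 25–50, 50–75, 75–95 and 95–100 usage percentile bins. For this factor I expect it to stay weak throughout.

Next come clones with at least 20 cells. Using 2,000 variable genes and 30 principal components, I'll define dispersion as median distance to the clone centroid and Spearman-correlate it with median usage. Higher-usage clones are modestly more dispersed, although that finding rests on marginal correlations.

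The null matters most, since it gives those numbers a scale. I'll shuffle 1,500 variable genes plus the factor's top 50, each independently across cells, and refit the same number of factors. After 30 repeats I'll score the null factors identically, keeping the observed clone dispersions. A tail probability is (1 + null scores at least as extreme)/(1 + total null scores). I'll test similarity two-sided and dispersion one-sided, looking for lower similarity and stronger coupling than the null.

It's unsettled whether technical factors also pass, so I want outside support. Usage tracks clone-level ATAC peak entropy in this system, and I'll examine that relationship alongside mean accessibility and depth, which also affect entropy. In independent datasets I'll match on properties as well as genes.

I'll name coherent programs normally and keep this factor in the analysis. Given the expected null comparison and ATAC support, I'll report it as biological variation and assign it no cell state.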